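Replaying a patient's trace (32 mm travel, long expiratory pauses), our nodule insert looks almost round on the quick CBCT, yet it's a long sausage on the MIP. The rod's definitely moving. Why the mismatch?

Most likely, the quick CBCT is showing where the nodule spends its time, while the MIP shows everywhere it goes. With long expiratory pauses, most projections see it at exhale, so it reconstructs nearly round. In a scan of about 6 seconds, inspiration appears at too few angles to contour, even if a whole breath is captured. The envelope can collapse abruptly as travel grows, and 32 mm is enough for a 2 cm nodule. The threshold is uncertain for other sizes and irregular traces, so scale yours down in steps to find it.

Check that the round image sits at the exhale end of the sausage, which should be about the nodule's diameter plus 32 mm long. Then repeat the quick scan at several points in the trace and take a 60-second one. If the quick scans differ, timing is contributing, but they can also agree and all be wrong. The slow scan should recover most of the sausage and resemble the 4DCT average, with a dense head and a faint tail, best seen with a narrow window just above lung background.

If there's still no tail, check that both scans used the same trace segment and scaling, since one deep breath can lengthen the MIP. Also confirm that gating is off and the insert isn't slipping on the rod. Static scans at both extremes will give you the true envelope, and 4D-CBCT can show it in motion, although amplitude binning handles long pauses better if it's available.

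For the patient, don't shrink the ITV or centre the round image within it, as that could leave inhale uncovered. Match a slow scan to the average CT, or 4D-CBCT phase to phase.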